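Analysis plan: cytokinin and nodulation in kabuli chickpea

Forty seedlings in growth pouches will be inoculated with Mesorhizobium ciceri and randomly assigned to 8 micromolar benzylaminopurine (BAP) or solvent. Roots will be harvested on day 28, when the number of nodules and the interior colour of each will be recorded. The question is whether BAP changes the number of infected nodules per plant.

The primary outcome will be scored from cells, because mature BAP-induced chickpea pseudonodules can have pink centres and peripheral vasculature while lacking rhizobia. A colour count could therefore inflate the treated group. Every structure, including pink ones, will be sectioned centrally and stained with 0.05% toluidine blue at pH 4.4. Only those with large central cells containing dark purple material will count as infected, and wall staining will be disregarded. Since evidence for this pink colouring is sparse, uninoculated BAP-treated plants will be examined alongside the inoculated solvent group as references.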